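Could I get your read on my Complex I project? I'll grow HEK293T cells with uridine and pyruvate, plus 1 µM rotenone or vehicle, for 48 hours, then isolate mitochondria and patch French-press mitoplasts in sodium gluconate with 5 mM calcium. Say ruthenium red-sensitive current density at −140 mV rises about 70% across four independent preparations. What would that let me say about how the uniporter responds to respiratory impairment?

My first thought is that rotenone could alter membrane potential and so change calcium entry, but you're clamping voltage and setting calcium yourself, so both groups have the same driving force. Differences in mitoplast size are handled by dividing by capacitance, and ruthenium red sensitivity under these conditions points to the uniporter. That leaves more channels per membrane area or more current through each, which this measurement won't separate.

Provided the rise is consistent across your four preparations, you can say that 48 hours of rotenone increases uniporter current density by about 70%, supporting the idea that cells respond to Complex I impairment by raising the inner membrane's capacity to conduct calcium.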